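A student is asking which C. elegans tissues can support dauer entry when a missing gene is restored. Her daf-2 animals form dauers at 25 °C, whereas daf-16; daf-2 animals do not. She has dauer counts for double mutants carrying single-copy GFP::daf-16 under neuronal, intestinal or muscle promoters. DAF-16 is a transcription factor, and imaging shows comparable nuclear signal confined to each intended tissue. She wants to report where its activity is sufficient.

A rescue count depends on where a protein is made and where it can subsequently act. Those places may differ for proprotein convertases, which enter the secretory pathway and sometimes rescue from tissues without detectable substrate. Evidence for that is limited and varies between labs, so convertase work calls for checking several tissues and removing the native enzyme locally.

Here the product is a nuclear transcription factor, seen only in the intended cells. It acts where it is made, so the ordinary reading of tissue-specific rescue applies.

Let B be the dauer frequency of daf-2 animals, M that of the double mutant, and T that of a transgenic line. Losing DAF-16 lowers the frequency by B − M, and the transgene restores T − M. The restored fraction is therefore (T − M)/(B − M).

She should calculate this for each line, with uncertainty estimated across independent plates. A value near one means that DAF-16 activity in that tissue suffices for dauer entry under these conditions. She can report that directly from the data in hand.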